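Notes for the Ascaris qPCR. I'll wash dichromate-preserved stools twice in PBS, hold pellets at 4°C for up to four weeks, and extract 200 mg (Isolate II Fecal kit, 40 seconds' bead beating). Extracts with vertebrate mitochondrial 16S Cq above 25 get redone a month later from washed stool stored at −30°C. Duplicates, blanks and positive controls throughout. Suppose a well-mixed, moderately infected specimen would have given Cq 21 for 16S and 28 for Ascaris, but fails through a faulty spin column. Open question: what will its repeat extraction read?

Let's follow both targets. The vertebrate 16S comes from shed host cells and debris, while the Ascaris DNA is mostly inside tough eggs. Washing removes dichromate and some free DNA, but both portions have been washed, so that loss is already built into our 21 and 28. The faulty column loses DNA only from the first portion. A moderate infection puts roughly a thousand or more eggs in a fresh 200 mg, so sampling should add little variation.

Could DNA decay once the preservative is gone? We would need to lose half the amplifiable copies to add one cycle, and about 94% to push 16S to 25. At −30°C nucleases are nearly stopped, short qPCR targets tolerate considerable fragmentation, and one prompt thaw gives little time for damage. A loss of that size is unlikely.

Could storage instead increase the Ascaris signal? Embryonation would multiply the copies per egg, but it effectively stops at 4°C and cannot proceed in the freezer. Freezing might weaken some shells that 40 seconds of beating would otherwise leave intact. However, Ascaris eggs withstand a single ordinary freeze fairly well, so the same bead beating should still govern recovery. We might gain a little, but a shift of several cycles would require several times as many eggs to open.

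We should therefore expect the repeat to read about Cq 21 for 16S and about 28 for Ascaris, within roughly a cycle. It should pass the cutoff of 25 comfortably, and we can use it in place of the failed extraction.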